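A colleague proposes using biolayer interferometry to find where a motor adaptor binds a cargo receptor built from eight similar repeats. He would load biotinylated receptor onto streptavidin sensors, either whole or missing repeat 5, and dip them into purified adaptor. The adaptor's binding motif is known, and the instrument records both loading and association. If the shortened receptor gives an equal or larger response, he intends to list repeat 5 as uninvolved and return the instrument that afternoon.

The proposed conclusion goes beyond the measurement, because a sensor reports binding to the entire altered receptor. Talin1 shows the danger in COS-7 overexpression pulldowns, where removing its R8 domain increases recovery of Caskin2, a direct R8 partner. Whether this receptor does likewise on a sensor is an open question, but if so, he would strike off a real site.

He should load sensors with biotinylated tag alone, whole receptor and shortened receptor. Each should meet normal and motif-disabled adaptor at the same concentration. After subtracting the reference, he should divide each response by the loading signal, allowing for the constructs' different masses.

A corrected loss would show that repeat 5 contributes. A gain that vanishes on correction would reflect loading. A response to the disabled adaptor would suggest stickiness or a second interface. Retained or increased motif-dependent binding would justify screening the other repeats individually.

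Unless binding falls, he should keep his booking and measure purified, unmutated repeat 5 against both adaptors before assigning it a role.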